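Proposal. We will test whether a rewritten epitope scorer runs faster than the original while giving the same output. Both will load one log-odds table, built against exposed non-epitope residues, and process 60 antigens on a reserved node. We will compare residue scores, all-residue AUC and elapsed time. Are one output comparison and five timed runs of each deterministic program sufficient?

Review. Competing jobs are the obvious threat to timings, but the node is reserved. I also noticed that the table omits a class of negatives that the AUC includes, which can throw away a useful contrast. Omitting buried residues weakens the surface-versus-core signal, and adding exposure does not fully repair it, so both AUCs may well be lower than they could be.

That would matter if you were seeking the best accuracy. Here the same table feeds both programs, so they should agree whatever its quality, and its values do not change the number of operations. Keep the table. Compare outputs once, within rounding tolerance, then alternate the five timed runs of each program and report their medians and ranges.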